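Ingredients that can interact go on doing so between preparation and measurement. Scraping mouse gut lining can leave the transporter LAT4 too degraded to blot, even though the scrapings are frozen. Broken cells probably meet digestive proteases, which act whenever conditions allow.

Change needn't involve cutting. Certain proteins condense into droplets when freed from a solubility tag, and those droplets grow harder to dissolve over a day. Neither preparation stays as it was made.

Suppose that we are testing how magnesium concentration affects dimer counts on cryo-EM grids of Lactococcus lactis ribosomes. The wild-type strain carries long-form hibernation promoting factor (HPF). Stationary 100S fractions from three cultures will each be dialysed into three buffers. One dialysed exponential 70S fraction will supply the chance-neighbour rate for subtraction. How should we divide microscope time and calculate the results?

The calculation relies on a reference staying unchanged through further handling, although its contents remain free to react. The parts line up as follows, without sharing a mechanism.

| Case | Left together | Later form |
|---|---|---|
| Gut | Transporter and, probably, proteases | Fragments |
| Droplets | Untagged protein molecules | Stubborn condensates |
| 70S fraction | Vacant ribosomes and, probably, HPF-bearing ones | Ribosome pairs |

Long HPF is a dimer, and its unused binding domain probably recruits a second ribosome after fractionation. Subtracting these pairs as accidents would understate dimers in every buffer.

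A dialysed wild-type 70S fraction can be dimer-rich even from exponential growth, and replicating it won't make it a blank. Give the baseline's microscope time to a strain lacking HPF, with matched buffers and ribosome concentration. Hand-count dimers (D) and monomers (M) in part of every dataset, confirming a reproducible 30S–30S contact. Calculate 2D/(2D+M) for each culture and buffer. If the wild-type 70S fraction is imaged, score it as another sample that may contain dimers, and do not subtract it.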